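A measurement that sorts by one property merges any substances that are alike in that property.

In magnetic resonance spectra of mouse lumbar spinal cord, the peak conventionally called myo-inositol is probably mostly glycine, which resonates at nearly the same position. A rise can therefore be credited to the wrong metabolite.

On leaf protein blots run without reductant, antibodies can light up a band that resembles a complex of their target. It is probably the abundant protein Rubisco, which has a similar size, though the mechanism is unknown.

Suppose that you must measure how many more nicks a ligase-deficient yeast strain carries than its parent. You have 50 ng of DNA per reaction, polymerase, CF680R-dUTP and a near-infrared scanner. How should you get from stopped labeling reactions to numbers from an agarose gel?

The gel sorts only by mobility, so any fluorescent companion of DNA will be scored as DNA.

| Position | Assumed source | Other source |
|---|---|---|
| Spectral peak | Myo-inositol | Glycine |
| Blot band | Target complex | Probably Rubisco |
| Genomic band | Incorporated dye | Stock impurities |

CF680R-dUTP is known to carry such impurities. Even a distinct band overstates incorporation, and the strains will seem too similar.

Unlike glycine in living tissue, this contributor can be removed. Spin each stopped reaction through a P30 gel-filtration column before loading. Treat no-DNA and no-polymerase controls identically, repurifying if they aren't nearly blank. Subtract the no-polymerase intensity, divide by the DNA loaded, measured after cleanup, and compare the strains.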